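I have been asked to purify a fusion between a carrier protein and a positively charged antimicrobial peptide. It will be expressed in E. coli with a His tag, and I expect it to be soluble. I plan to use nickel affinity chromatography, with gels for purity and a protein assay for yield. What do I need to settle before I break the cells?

Soluble cationic fusions can bind nickel poorly, so loading straight away could lose my target and give me mostly contaminants. Overnight sarkosyl improves capture, purity and yield. It might uncover the tag or release the protein from other material, but neither explanation is proven.

Before spinning, I'll bring the lysate to 0.2% sarkosyl and mix it gently for 15–18 hours at room temperature. Then I'll clarify, load, wash and elute with imidazole, still in 0.2% sarkosyl. I can't assume that activity survives, so I'll dialyze and assay it. I'm booking the column for day two.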